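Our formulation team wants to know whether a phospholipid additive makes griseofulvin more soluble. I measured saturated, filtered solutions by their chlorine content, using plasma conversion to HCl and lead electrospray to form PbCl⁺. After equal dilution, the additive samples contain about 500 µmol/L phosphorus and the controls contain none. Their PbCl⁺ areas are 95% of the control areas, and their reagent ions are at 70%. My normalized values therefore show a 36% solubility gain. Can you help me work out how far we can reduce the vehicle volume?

Keep the volume unchanged for now, because most of that gain probably comes from dividing by 0.70. Phospholipid yields phosphoric acid in the plasma, converting reagent ions to PbH₂PO₄⁺. Lead has an affinity for chloride, reflected in its solution formation constants, and this product apparently still captures chloride from HCl. A 30% reagent loss thus means a chlorine signal loss of only about 10%.

Here is the plan.

1. Prepare the same known, fully dissolved griseofulvin concentration in each diluted vehicle, along with blanks.
2. Divide the net PbCl⁺ area with additive by the net area without it. Call this S.
3. Calculate the solubility ratio as 0.95/S. If S is near 0.9, the gain is only about 5%, which may be within your replicate scatter.
4. Verify spike recovery in the actual filtrates. Lead's tolerance is not established for real formulations or for phosphorus above your level, so dilute further if recovery is poor.
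5. If the gain exceeds its uncertainty, divide the present volume by the corrected ratio.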